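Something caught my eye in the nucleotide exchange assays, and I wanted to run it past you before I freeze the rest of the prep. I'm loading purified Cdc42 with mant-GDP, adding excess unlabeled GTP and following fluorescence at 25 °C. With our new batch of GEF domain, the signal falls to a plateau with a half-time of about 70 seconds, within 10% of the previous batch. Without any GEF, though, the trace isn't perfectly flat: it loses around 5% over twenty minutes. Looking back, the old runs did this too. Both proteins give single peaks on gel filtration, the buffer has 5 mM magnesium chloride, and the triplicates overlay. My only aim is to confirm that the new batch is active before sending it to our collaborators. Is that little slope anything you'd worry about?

That slope wouldn't worry me. Cdc42 slowly releases mant-GDP on its own, even in 5 mM magnesium, and the excess GTP prevents rebinding, so a small decline without GEF is expected. A little photobleaching may contribute too. Losing 5% in twenty minutes is negligible beside a 70-second half-time, and your old runs did the same.

The new batch is active and matches the previous one, so go ahead and freeze it.

- Snap-freeze single-use aliquots in the buffer that worked for the last batch, store them at −80 °C, and ship on plenty of dry ice early in the week.
- If the material you assayed has never been frozen, thaw one aliquot and run it once, since that is what your collaborators will be using.
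- Send the traces with and without GEF, along with the buffer, temperature and both protein concentrations, because the half-time depends on how much GEF they add.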